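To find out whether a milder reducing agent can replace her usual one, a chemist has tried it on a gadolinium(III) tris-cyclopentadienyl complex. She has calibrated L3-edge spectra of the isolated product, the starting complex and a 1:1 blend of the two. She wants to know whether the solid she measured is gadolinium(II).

Here reduction adds a diffuse 5d electron, which barely disturbs the 2p core, so the main peak moves too little to be decisive. However, reduction also erases a faint shoulder, and shoulders become minima when differentiated twice. She should therefore compute d²μ/dE² for each normalized spectrum with identical grids and light smoothing, then find the starting complex's extra minimum 2–3 eV below its peak. Because spectra add, the blend should show it weakened. If both show it and the product, at similar noise, does not, that qualitatively indicates predominantly Gd(II).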